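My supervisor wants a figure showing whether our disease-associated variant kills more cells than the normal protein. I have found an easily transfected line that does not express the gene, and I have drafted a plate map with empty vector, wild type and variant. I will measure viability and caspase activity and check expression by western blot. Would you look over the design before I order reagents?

Before ordering, check whether the line expresses a paralog that shares your protein's function or binds it. If so, adding wild type may create a harmful excess, and a truly toxic variant could look no different. Support for this effect is limited, so treat it as something to test. With no appreciable paralog, your map is fine.

Otherwise, double it, running all three plasmids under control siRNA and under paralog siRNA. Start knockdown 24 hours ahead, at a strength that vector cells tolerate well. Transfect overnight, let the cells recover for a day, and take your readings. Add the paralog to your western and order a second siRNA for specificity.

Scale each reading to its own siRNA's vector control, then test the construct-by-siRNA interaction across independent repeats. The telling pattern is wild type becoming harmless after knockdown while the variant remains toxic. Simple inactivity would not produce that, so it supports a toxic gain of function. Should both remain toxic, verify depletion and titrate expression. Follow up a positive result in patient-derived cells and corrected controls.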